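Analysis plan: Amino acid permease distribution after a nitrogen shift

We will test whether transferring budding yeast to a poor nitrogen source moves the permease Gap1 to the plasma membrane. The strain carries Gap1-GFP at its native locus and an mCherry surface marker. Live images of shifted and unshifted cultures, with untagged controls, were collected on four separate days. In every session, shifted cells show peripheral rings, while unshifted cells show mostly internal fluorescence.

Rings call for a tag replacement when the protein is fused to mTagBFP2, which can give intermittent, spurious plasma membrane signal in budding yeast. Gap1 here carries GFP, so that concern does not apply, and the standard analysis will proceed.

We will set background from untagged cells, confirm ring position against the mCherry marker, and score images blind to condition. We will compare the fraction of ringed cells between shifted and unshifted cultures, paired by day. A consistent increase will be reported as redistribution of Gap1-GFP to the plasma membrane.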